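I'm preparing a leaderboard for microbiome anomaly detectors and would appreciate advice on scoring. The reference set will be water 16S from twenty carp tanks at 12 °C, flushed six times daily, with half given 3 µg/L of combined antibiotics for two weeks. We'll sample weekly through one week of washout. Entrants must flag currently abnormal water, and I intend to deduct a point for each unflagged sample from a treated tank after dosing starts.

That ranking would penalise detectors for passing water that looks normal, and it might favour those prone to false alarms. Your dose can take two weeks to produce a clear shift, which largely fades after one washout week. Build the key by comparing each date's treated-to-control distances with distances among that day's controls, fixing the cutoffs on training tanks. Give washout samples with leftover divergence or depleted taxa a separate "recovering" category. For now, rank entrants by false alarms in untreated water at equal end-of-exposure sensitivity, leaving unchecked early and washout samples unscored.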